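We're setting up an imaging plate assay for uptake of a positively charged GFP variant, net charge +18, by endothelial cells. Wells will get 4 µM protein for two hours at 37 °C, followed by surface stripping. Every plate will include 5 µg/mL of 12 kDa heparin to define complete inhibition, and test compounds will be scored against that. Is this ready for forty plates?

Your whole scale rests on one concentration of an inhibitor that works by holding several targets along a chain. If targets outnumber the places available, such an inhibitor can act as glue, and the resulting clumps may enter cells very well.

A chain with about 55 charges should hold roughly three of your GFP molecules. You are supplying 0.42 µM chains, or nearly ten proteins each. The wells meant to define the floor could be only partly inhibited, or even brighter than untreated ones, distorting or inverting every score.

Run one pilot plate first. With a homeodomain, sparse long heparin can drive uptake up severalfold, probably via endocytosed aggregates, and blocks it once in excess. That is only grounds for suspicion with your GFP, and another cationic peptide shows inhibition at low doses too. Test 0, 2, 5, 16, 50 and 150 µg/mL. Estimated sites equal protein near 16, so look for your control at 50 or above, where the signal has bottomed out. Compare unfiltered low-dose and high-dose mixtures with GFP alone by light scattering. If any wells brighten, see whether that dose inhibits at 4 °C, relative to cold GFP alone, and whether a 20-residue fragment loses the effect. Commit the forty plates once you have a dose that reliably suppresses uptake.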